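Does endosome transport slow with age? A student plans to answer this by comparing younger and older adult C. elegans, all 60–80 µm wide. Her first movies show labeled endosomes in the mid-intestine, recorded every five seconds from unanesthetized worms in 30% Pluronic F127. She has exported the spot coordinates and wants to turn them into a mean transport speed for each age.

The usual calculation divides each spot's step by the frame interval, which wrongly credits the endosome with the worm's own travel. As vectors,

observed step = transport step + body step.

Transport is recoverable only if the body step is small enough to measure and subtract. In gel alone it is around 120 µm per frame, with rolling that scrambles spot identities. Sluggish old worms could thus appear to have slow endosomes.

Shrinking that term requires friction from the glass. A 40 µm gap leaves about 24 µm, which still swamps a transport step of a few microns. Reaching 1–2 µm requires 1 − gap/width to be about 0.5–0.6, meaning a worm half as thick or slightly thinner. For her widths, that implies a 30 µm gap.

She should therefore record again, mixing 30 µm beads into cold gel and pressing the coverslip onto them before it sets. Sessions under ten minutes are well tolerated. Then

speed = |observed step − nearby landmark step| / 5 seconds.

Reports on this mount are mixed, and internal tissues still shift a few microns. She should measure landmark motion at both ages and distrust transport steps smaller than the error left after subtraction.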